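A negative metronidazole test on a stored egg is easily misread as proof that it never contained the drug. Yet a month of refrigeration can remove more than half the residue, by an unknown route. Standards added at extraction cannot reveal what has already gone.

A weak response of Medicago roots to a chitin fragment is similarly misread as low sensitivity. The roots' enzymes chop the fragment into less potent pieces within minutes, so the cells meet less than was applied. In both cases, a change during the procedure is taken for a property of the original material.

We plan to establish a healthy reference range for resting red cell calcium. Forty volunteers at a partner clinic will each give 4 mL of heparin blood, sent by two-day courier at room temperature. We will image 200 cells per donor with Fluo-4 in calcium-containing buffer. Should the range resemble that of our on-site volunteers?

Expect it to sit higher, although delay alone would not tell you the direction. Like the egg, the blood is read only after waiting, and like the roots, it consumes something in its surroundings. Warm red cells use up glucose and lose ATP, which probably leaves them unable to expel incoming calcium. An inflated range could make patients with raised calcium look normal.

Conserving fuel and membranes appears to count for more than keeping plasma calcium physiological or pumps active. Chelating anticoagulants barely shift the fresh signal, but warm EDTA gives no protection. Findings vary between laboratories, so validate locally.

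1. Fill citrate-phosphate-dextrose-adenine (CPDA) tubes to their nominal volume.
2. Chill promptly and ship at 4°C, separated from cold packs.
3. Wash and load with glucose and calcium, and read once the signal plateaus.
4. Before recruiting, compare fresh blood with aliquots held for 24, 48 and 72 hours, accepting only delays whose drift is small beside the spread between donors.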